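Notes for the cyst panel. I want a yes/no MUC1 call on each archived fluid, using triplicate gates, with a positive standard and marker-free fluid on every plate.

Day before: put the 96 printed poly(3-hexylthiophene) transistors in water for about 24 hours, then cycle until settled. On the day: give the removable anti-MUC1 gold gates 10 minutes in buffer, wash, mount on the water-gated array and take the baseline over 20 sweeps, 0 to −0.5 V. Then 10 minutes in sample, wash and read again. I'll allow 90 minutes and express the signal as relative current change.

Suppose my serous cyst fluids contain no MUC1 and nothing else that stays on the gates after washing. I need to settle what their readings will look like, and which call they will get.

The relative current change responds to anything that alters the gate or channel between readings. Water, oxygen and repeated bias can all shift poly(3-hexylthiophene) currents. However, the day of soaking and cycling removes most early drift, and the sweeps to −0.5 V are mild. Residual drift over 90 minutes is roughly a few percent and is shared by the marker-free wells, so it would have to differ substantially between wells to create a positive.

Buffer and sample could carry salt into the gating water, while washing could loosen antibody. However, the baseline already follows a buffer incubation and wash, and the negative control undergoes the same second round. The gates are incubated off the array, so cyst fluid never bathes the polymer.

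The fluid could also remove material, since proteases can cleave antibodies without remaining bound. Serous cysts are generally low in pancreatic enzymes, though, and ten minutes is short for appreciable digestion of intact IgG.

The serous fluids should therefore give curves nearly overlapping their baselines, with small relative changes matching the marker-free fluid and well below the positive standard. With the cutoff set above the scatter of the marker-free readings, they will be called MUC1-negative.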